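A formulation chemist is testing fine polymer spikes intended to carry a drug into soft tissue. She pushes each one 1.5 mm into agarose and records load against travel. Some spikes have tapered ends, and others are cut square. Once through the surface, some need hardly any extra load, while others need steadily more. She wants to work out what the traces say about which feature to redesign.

Load after puncture combines cracking, compression and friction. Thin, sharp tips usually extend straight cracks, contributing nearly constant load. Blunt tips can make cones and compress gel, multiplying the slope by tens. However, rubbing area grows with depth, so friction also produces a rise.

One slope therefore needs two further observations. Film insertion with a crack-filling dye such as DiI, then measure pull-out force. Cones argue for sharpening, while strong pull-out resistance argues for trying lubrication. Findings vary among labs, so verify either change in your own gel.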